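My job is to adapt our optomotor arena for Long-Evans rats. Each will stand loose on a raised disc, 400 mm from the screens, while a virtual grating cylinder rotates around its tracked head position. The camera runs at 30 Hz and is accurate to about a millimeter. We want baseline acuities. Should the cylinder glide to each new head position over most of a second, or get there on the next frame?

Geometry favors the next frame, but geometry assumes a viewer who ignores the adjustment. When equipment chases an animal in plain sight, the chase may alarm it, and an alarmed animal gives the equipment more to chase.

Mice can fall into such a cycle with fast recentering, probably because stripes widening on one side suggest an oncoming object. Rats also avoid looming things, so I suspect the same here, though I can't assume it. If it happens, jerks would interrupt smooth following, and my baselines could come out too low. Millimeter accuracy wouldn't help, since the movements being followed are real.

Gliding costs little. A 10 mm offset at 400 mm changes spatial frequency by up to about 2.5%, and only until the rat settles.

I'll therefore let the center trail the head, averaging over 20 frames at first, while rotation and the angles I score bypass the average. That number is borrowed from mice, and only live rats can tell me whether it suits them. I'll record both positions and search for sudden head movements that come just after a shift and produce another. If I find runs of them, I'll widen the window gradually until they're gone, then fix it before collecting baselines.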